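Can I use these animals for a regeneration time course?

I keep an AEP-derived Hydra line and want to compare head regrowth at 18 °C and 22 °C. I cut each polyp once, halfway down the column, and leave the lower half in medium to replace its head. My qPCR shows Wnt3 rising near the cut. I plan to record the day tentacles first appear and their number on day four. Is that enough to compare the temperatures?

Best answer: Yes, go ahead with your line. AEP becomes a poor choice when you try to provoke an additional head by holding a wound open. In that assay it turns on Wnt genes without producing the ectopic structures that Basel and 105 make. Your animals are replacing a missing head at an ordinary oral-facing cut, which AEP does well. Each lower half also has no other oral end to suppress that site, so there is nothing to amputate again.

Choose budless polyps of similar size and feeding history, cut them at the same level, and allocate them randomly to individual wells at the two temperatures. Inspect them at fixed intervals, preferably twice daily so that you can resolve a modest delay. Record first tentacle appearance and the day-four count, keeping animals that have not yet regenerated in the dataset. Repeat on separate days.

Early Wnt3 expression accompanies wounding in general, so the visible regrowth you already plan to score is the right endpoint.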